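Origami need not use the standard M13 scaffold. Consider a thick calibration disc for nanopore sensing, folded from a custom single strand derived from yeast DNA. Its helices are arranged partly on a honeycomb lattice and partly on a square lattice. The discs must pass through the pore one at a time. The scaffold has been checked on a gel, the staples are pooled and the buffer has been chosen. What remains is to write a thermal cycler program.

The program should be built around the temperatures at which this particular disc folds. A ramp lasting days will probably pass through them, but it may then hold completed discs warm for many hours, which appears to encourage multimers and aggregates. Multilayer structures can fold in 1–4 hours. Their windows may lie above 60 °C or down in the fifties, and cannot be inferred from how complicated they look.

Time-resolved light scattering locates the window without labels. Unbound staples contribute little signal, but their incorporation approximately doubles the mass of each scaffold.

**Recording.** Use the normal folding mixture, for example 10 nM scaffold with 100 nM staples, in a fluorometer with temperature control. Match excitation and detection at around 350 nm, allowing for monochromator offset. After denaturation at 65–67 °C, lower the temperature in 1 °C steps and follow each for about 30 minutes. Bubbles can inflate the earliest readings.

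**Interpretation.** The window consists of the steps at which intensity increases strongly. Only slow cooling is suitable, since melting occurs at higher temperatures and rapid cooling displaces the apparent transition downward. Assign 10–30 minutes to steps that plateau promptly and about an hour to those that continue rising.

**Programming.** Begin with 15 minutes at 67 °C, pass through the window, and cool rapidly to 4 °C. If, for instance, four steps each needed an hour, the holds would total 4¼ hours. No gradual descent to room temperature should follow. A short program borrowed from another design is risky here, because it could miss the disc's window entirely.

**Verification.** Intensity alone does not distinguish discs from clumps. Examine the leading band, slower bands and wells of an agarose gel, then extract and image the monomers. Correct incomplete folding by adjusting the window or its dwells, and correct excess multimers by reducing warm time below it. Only a few designs underpin this practice, so the size of the benefit is uncertain and some structures may require longer anneals.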